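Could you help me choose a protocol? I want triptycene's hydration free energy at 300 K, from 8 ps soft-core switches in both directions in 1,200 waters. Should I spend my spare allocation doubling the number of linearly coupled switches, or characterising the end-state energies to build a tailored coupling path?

Your switch demands a big displacement in very little time. A medium hurried through such a change holds out and then yields irreversibly, and repetition only samples that loss more often. Here water will remain among triptycene's growing rings, raising insertion work and spoiling the overlap between directions on which your precision depends.

Tailor the path, using enveloping distribution sampling with the soft cores retained. Measure the mean μ and standard deviation σ of ΔU = U_B − U_A in the equilibrated decoupled (A) and coupled (B) states. Slide the offset linearly from μ_A to μ_B, and begin with the smoothness parameter s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). The negative sign tugs delayed configurations toward that travelling target, so the cavity forms earlier and dissipation drops. Count the offset's motion in the work, and add μ_B to the A-to-B Bennett result.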